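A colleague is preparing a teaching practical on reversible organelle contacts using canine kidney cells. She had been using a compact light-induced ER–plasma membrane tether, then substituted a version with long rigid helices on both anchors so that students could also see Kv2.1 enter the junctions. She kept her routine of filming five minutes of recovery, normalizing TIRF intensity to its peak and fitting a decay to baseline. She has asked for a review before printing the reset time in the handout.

The reset time is not yet supported, because the added helices change more than protein access. A longer rigid tether produces contacts that assemble faster, become larger, come apart more slowly and leave more behind. Keeping the same dimerizer does not preserve the timing, and peak normalization does not remove the difference. Five minutes may capture only the early decline, while a fit forced to baseline assumes the very reset she needs to demonstrate.

She should film both versions at matched expression and light dose, following recovery with non-activating illumination until the traces stay level. Since TIRF intensity also depends on gap width, she should measure contact area fraction from the segmented plasma membrane partner. The appropriate fit is A(t) = P + (A_peak − P)exp(−k_off·t), with P unconstrained. The handout should give both ln2/k_off and the residual, (P − A₀)/(A_peak − A₀), where A₀ is the starting area fraction.

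If contacts remain, students should use an unstimulated dish for each run. She should describe recovery as incomplete within the time observed, without calling the contacts permanent.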